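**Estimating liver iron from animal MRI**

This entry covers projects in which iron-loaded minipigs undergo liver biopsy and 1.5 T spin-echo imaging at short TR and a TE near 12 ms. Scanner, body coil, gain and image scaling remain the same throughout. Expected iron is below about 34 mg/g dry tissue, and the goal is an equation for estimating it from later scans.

1. **Measure mean intensity, S, in about 10 × 10 mm of uniform liver on a central slice.** Exclude vessels and artifacts, which distort the average.

2. **Use S undivided by default.** Under constant settings, customary normalization to muscle has little to remove and can add considerable scatter. Expect a benefit only around TR 1200 ms, and then a small one.

3. **Fit ln(iron) = a + b × S and report exp(a + b × S).** Repeat scans are correlated and spread is uneven, so include a random animal effect and signal-dependent variance.

4. **Test liver/muscle as an alternative, using a matching paraspinal region.** The default has only modest evidence behind it, so switch if the ratio gives smaller residuals in your range.

5. **Plot percentage differences from biopsy with each animal left out in turn.** A curve looks too good on the data that produced it.

6. **Monitor a phantom, and recalibrate after any equipment or settings change.** Raw units do not transfer, so variable setups need a reference or relaxometry.

7. **Validate anew for surface coils, fibrosis or patients.** This procedure is not established for them.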